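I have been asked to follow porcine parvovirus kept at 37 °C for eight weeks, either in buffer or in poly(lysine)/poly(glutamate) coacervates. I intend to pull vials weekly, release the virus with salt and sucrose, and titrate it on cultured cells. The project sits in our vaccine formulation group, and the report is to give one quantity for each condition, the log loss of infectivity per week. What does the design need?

I should run the titrations as planned and fit the decay from them.

The ingredients did make me pause. When this virus is released from these coacervates with salt and sucrose and injected into mice with alum, it raises less IgG than free virus, even if it was never heated. Were I choosing a formulation to immunize with, I would measure antibodies first and include free virus in the release solution. But my report asks only how quickly infectivity disappears. Titer measures that directly, and no IgG result would alter the rate.

I will set aside replicate vials for every time point, including day zero, and keep the release and assay procedures constant. For each condition, I will plot log10(titer at time t / titer at day zero) against weeks. Where the decline is straight, the negative of the slope is the weekly log loss. Readings below the detection limit will be recorded as limits.

I am booking the cell assays and will report both rates with confidence intervals.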